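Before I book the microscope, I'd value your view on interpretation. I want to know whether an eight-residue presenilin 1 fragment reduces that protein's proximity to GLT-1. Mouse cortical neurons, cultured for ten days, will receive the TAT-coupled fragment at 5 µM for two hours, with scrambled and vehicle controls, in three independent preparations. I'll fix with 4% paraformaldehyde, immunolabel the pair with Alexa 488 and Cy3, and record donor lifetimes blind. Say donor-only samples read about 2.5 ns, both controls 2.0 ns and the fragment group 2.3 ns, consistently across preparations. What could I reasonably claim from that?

Your lifetimes correspond to apparent FRET efficiencies of 20% in the controls and 8% with the fragment. The 0.3 ns shift is several times the rough 0.05 ns uncertainty of a well-sampled cell average, so it should be easy to resolve.

My first concern would be injury, since cationic peptides can disrupt membranes and sick neurons redistribute proteins. However, TAT toxicity generally becomes troublesome at tens of micromolar or with longer exposures. Your scrambled peptide also carries the same charge and composition yet matches vehicle. Injury would have to be both sequence-specific and widespread enough to remove over half the quenching, which is unlikely at 5 µM for two hours.

Could the peptide run out or act too slowly? In roughly 0.5 ml you have about 10^15 molecules, or 10^10 per cell for 100,000 cells, against perhaps 10^5 to 10^6 target proteins per cell. Even poor uptake leaves an excess. Entry takes minutes to tens of minutes, while proteolysis may become appreciable over hours. Degradation or endosomal trapping would weaken the effect, so neither explains a positive result.

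Donor lifetime would also rise if there were less acceptor nearby. Explaining your shift that way would take roughly a halving of GLT-1 labelling, which is a lot for two hours when the protein turns over in many hours to days. The Cy3 intensity and distribution in the same neurons will show whether that happened.

You could reasonably claim that the fragment reduces presenilin 1 proximity to GLT-1 in cultured cortical neurons in a sequence-dependent way, lowering apparent FRET efficiency from about 20% to 8%. That is consistent with disrupting their association. It doesn't establish direct binding or mean that 60% of complexes came apart, because antibody FRET also depends on geometry. I'd book the microscope.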